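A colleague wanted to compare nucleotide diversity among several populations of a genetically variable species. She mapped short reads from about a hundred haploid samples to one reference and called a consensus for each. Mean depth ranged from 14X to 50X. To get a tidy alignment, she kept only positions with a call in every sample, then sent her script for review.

Consensus calls come from reads that map, and divergent reads map poorly, so shallow genomes look too much like the reference. Variable sites also fail most often. Her tidy alignment can therefore hide the depth effect while discarding most real variation.

She should drop that filter and select genomes. Plot each genome's distance to the reference against depth, and keep those beyond where the curve levels off. For each pair, divide differences by all sites called in both, tolerating gaps in other samples. Compare shallower genomes only with others of similar depth.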